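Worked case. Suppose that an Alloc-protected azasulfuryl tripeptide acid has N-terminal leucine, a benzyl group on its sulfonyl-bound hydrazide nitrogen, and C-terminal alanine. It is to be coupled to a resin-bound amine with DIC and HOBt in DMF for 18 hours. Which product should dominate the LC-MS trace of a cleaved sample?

Activating a fragment with an unnatural backbone invites the question of what else might react, since a second susceptible group can divert material into other products. In this family, the diversion requires hydrogen on the sulfonyl-bound hydrazide nitrogen. Probably through loss of that proton, azasulfurylglycine fragments can break and deliver mostly their N-terminal residue. They therefore need temporary Fmoc protection at that position before coupling and later alkylation.

In the present fragment, benzyl already occupies the position, and fragments bearing a side chain there couple well. Expect the peptide extended by all three residues, with Alloc retained. Couple directly at room temperature, using 1.25 equivalents each of acid, DIC and HOBt.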